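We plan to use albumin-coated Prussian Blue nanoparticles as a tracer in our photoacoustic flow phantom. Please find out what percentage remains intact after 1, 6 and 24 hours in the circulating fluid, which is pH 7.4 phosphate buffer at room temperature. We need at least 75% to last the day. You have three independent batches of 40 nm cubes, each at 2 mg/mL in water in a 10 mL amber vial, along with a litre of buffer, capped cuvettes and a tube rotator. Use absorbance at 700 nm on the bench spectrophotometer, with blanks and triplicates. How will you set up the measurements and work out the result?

Prussian Blue owes its 700 nm band to charge transfer within the iron cyanide lattice. Hydroxide and phosphate can attack that lattice at pH 7.4, and albumin is unlikely to seal it, so I think missing 75% is a real possibility. The breakdown products absorb little at 700 nm, which means decomposition should register as fading.

For that fading to reflect the phantom, the particles must actually experience its pH. A concentrated suspension could consume enough hydroxide to slow its own decay, but I expect to dilute about a hundredfold, to roughly 20 µg/mL, where ordinary buffer has ample capacity. Settling and evaporation worry me little with a rotator and capped cuvettes. Aggregation or sticking to the walls could shift the signal somewhat, so my number will strictly mean retained colour, which is also what a photoacoustic tracer needs.

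I am less sure of the starting value. If fading begins quickly and I prepare every cuvette before reading any, the early loss disappears from the calculation and survival looks too good. Reading each one as I mix it avoids that at no cost.

I will prepare three cuvettes per batch in buffer at a starting absorbance near 0.7, reading each immediately against a buffer blank. They will rotate, capped, at room temperature and be reread at 1, 6 and 24 hours. The percentage remaining is 100 times the blank-corrected absorbance divided by that cuvette's own blank-corrected starting value. I will average the triplicates within each batch, then report the mean and standard deviation of the three batches at each time. The tracer passes if all three retain at least 75% at 24 hours, and I will call it borderline if they straddle that line.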